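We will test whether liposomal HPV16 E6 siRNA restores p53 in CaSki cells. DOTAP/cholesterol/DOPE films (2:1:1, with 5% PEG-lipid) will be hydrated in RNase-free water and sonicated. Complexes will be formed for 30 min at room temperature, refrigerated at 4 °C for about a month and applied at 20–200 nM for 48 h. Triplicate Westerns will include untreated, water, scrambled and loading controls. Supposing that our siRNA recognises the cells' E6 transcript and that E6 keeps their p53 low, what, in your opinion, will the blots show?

Let's start with the month in the fridge, since that is our longest step. Duplex siRNA in RNase-free water at 4 °C is fairly stable over weeks, and binding to cationic lipid protects it further. Lipid hydrolysis is slow in the cold near neutral pH, and PEG opposes the aggregation that spoils bare lipoplexes. Even if we lost half the activity, 200 nM would act like 100 nM, still within our range. We would need something like a tenfold loss or worse to threaten the whole series, which seems unlikely.

Next we can ask whether enough gets inside, because PEG also reduces uptake and endosomal escape. At 20 nM in roughly 2 ml over 300,000 cells, we offer about 80 million duplexes per cell. Silencing takes roughly a few thousand in the cytosol. If 1% is taken up and 1% of that escapes, we have about 8,000, and ten times more at the top dose. Those efficiencies are guesses, but with DOTAP and DOPE helping delivery, PEG is more likely to weaken the lowest doses than to abolish the response. Timing also works for us. The transcript should fall within a day, E6 turns over in hours, and p53 accumulates within hours of being spared, while one or two divisions dilute the siRNA only two- to fourfold.

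Could the carrier raise p53 by itself? Assuming a charge ratio near four, 200 nM siRNA brings roughly 30 µM DOTAP, which could cause some stress. However, continuing E6 activity would blunt that response, and scrambled complexes at matched dose and age would reveal it.

We should therefore see a stronger p53 band in the E6 siRNA lanes at 48 hours, plausibly a few-fold, rising with dose and perhaps levelling off towards 100–200 nM. Untreated, water and scrambled lanes should stay faint, with even loading controls. The stored complexes should restore p53, at least partially.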